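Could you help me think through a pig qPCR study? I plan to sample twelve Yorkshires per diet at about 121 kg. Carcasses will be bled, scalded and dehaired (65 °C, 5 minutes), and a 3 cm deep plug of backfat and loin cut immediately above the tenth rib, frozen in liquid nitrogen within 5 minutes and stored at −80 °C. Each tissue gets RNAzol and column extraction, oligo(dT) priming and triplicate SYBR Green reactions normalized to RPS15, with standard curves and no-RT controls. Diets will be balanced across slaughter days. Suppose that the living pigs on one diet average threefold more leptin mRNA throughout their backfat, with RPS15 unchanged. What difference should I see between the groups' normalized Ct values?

A threefold difference in template corresponds to log2(3), or 1.58 cycles, at perfect efficiency. If the study missed this despite clean controls, the likeliest blind spot would lie before freezing. Standard curves test amplification and no-RT reactions test for genomic DNA, but neither reveals what scalding did to the RNA. Oligo(dT) priming adds some vulnerability, since a break between the tail and the amplicon loses that copy.

Heat travels slowly through tissue, however. A rough thermal diffusivity of 0.1 mm² per second gives a penetration distance of 5 to 6 mm in five minutes, part of which is skin. Backfat at this weight is roughly 20 mm thick, so only its outer portion becomes very hot. RNA in intact tissue also generally tolerates a postmortem delay this short, and there is little time for a substantial transcriptional response.

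More importantly, both groups receive the same treatment. Even if leptin mRNA were lost faster than RPS15 mRNA, the same fractional loss would shift both groups' normalized Ct values equally and cancel. Erasing the effect would require threefold poorer relative recovery in one diet. A diet that changed backfat thickness could alter the heated fraction, but even complete, selective loss of leptin message from the outer 3 mm would leave 85% in a 20 mm layer and 88% in a 25 mm layer. That is a bias of only about 0.05 cycle. Because the true difference extends throughout the fat, the protected depth still carries it.

The higher-leptin group should therefore show a backfat ΔCt (leptin minus RPS15) about 1.6 cycles lower, or about 1.7 cycles lower at 90% efficiency. Scalding is unlikely to change that appreciably. The premise makes no prediction for the loin.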